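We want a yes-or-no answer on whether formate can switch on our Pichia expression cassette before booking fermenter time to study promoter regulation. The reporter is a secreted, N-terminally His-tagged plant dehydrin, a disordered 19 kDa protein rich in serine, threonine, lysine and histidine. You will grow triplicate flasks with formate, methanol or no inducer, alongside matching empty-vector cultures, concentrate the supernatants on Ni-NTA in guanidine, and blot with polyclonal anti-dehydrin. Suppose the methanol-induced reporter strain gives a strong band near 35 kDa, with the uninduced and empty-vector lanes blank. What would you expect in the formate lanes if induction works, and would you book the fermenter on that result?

I first need to decide whether a 35 kDa band can be a 19 kDa dehydrin. Gel markers predict mass for proteins that bind a typical amount of SDS, and a hydrophilic, disordered protein binds less and runs slowly. Secretion through Pichia may also add O-linked mannose to its many serines and threonines. The apparent size is therefore unsurprising. A host protein that binds nickel and cross-reacts with the antibody should appear in the methanol-grown empty-vector lane, which is blank, so I accept the band as the reporter.

Could the assay fail to report induction? Glycans might mask epitopes, and proteases might remove the tag or destroy an unfolded chain, but the strong methanol band shows that enough protein survives secretion, capture and detection. Consumption of a formate salt raises the pH, and formate supports little growth, so yield or processing could differ in those flasks. That would make a blank lane hard to interpret, but it could not create a reporter band.

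The remaining route to a false positive is derepression once the original carbon source is gone. The no-inducer flasks would experience that too, and they show nothing. A formate-induced host protein is covered by the matching empty-vector culture. Leakage from stressed cells would still require the reporter to have been made, and I see no sign of appreciable basal expression. Identifying the modifications would not alter any of these comparisons.

If formate works, I expect a band near 35 kDa, quite possibly fainter or somewhat more diffuse than with methanol, in the three reporter cultures and absent from the formate empty-vector lanes. The risk of that pattern misleading me on a yes-or-no question is small, and I would book the fermenter on it.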